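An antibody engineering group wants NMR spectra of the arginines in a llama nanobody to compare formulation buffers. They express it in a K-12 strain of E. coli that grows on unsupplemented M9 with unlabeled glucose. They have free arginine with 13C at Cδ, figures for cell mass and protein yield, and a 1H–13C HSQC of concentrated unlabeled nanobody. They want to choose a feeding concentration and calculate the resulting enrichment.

Most people would first equate the dose with the arginine in new biomass and product, obtaining 30–50 mg/L. That equation assumes that all supplied arginine reaches protein and that feedback silences synthesis completely. Real cells fall short of this ideal. Enrichment, f, is sigmoidal, low through about 40 mg/L and above 0.85 at 80–120 mg/L, so expect to need double the estimate.

To find f, note that peak height is proportional to 13C content times a factor for concentration and scans. Methyls contain 1.1% 13C in both samples, so their mean labeled-to-reference ratio, s, isolates that factor. The arginine Cδ–Hδ ratio is then R = s × f/0.011, giving approximately

f = 0.011 × R/s.

Average this over peaks well above the noise.

Because experience across labs is mixed and the threshold may differ in K-12, measure f in small cultures spanning 40–160 mg/L. Feed at OD600 0.6, induce 30 minutes later, and express for three hours at 37 °C. Fit a sigmoid, select the lowest plateau dose, and divide the available mass by it to get the culture volume.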